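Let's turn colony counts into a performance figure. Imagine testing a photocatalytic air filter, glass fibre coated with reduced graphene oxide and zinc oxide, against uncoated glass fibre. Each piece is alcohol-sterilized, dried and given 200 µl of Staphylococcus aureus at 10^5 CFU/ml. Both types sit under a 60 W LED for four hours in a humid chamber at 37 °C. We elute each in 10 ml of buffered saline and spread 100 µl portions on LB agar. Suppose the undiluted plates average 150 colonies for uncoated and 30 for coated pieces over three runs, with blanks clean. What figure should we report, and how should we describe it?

We should report an **80% reduction, or about 0.7 log₁₀, in recoverable viable S. aureus** on coated compared with uncoated glass fibre after four hours of LED illumination.

To get there, we note that each plate receives 100 µl of a 10 ml eluate, so we multiply its count by 100. That gives us 15,000 CFU per uncoated piece and 3,000 CFU per coated piece. The reduction is (15,000 − 3,000)/15,000, or 80%, and the log reduction is log₁₀(5), or 0.70. Both averages lie in the usual countable range, although 30 is at its lower edge, and we should give the spread across our three runs alongside the mean.

We might worry that warmth, light or trapping in the fibres has removed so many cells that the comparison means little. We can check this against the inoculum. We applied 0.2 ml at 10⁵ CFU/ml, or 20,000 CFU, so complete recovery without growth or death would give 200 colonies per plate. Our control gives 150, or 75% of that, which is healthy recovery from a fibrous material. By using this control as our denominator, we also avoid crediting the coating with losses that both filters share.

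Our description should match the comparison we made. Zinc oxide can act on bacteria in darkness too, and both of our groups were illuminated, so the figure measures the coating's total effect under light. We would need a matching dark pair to assign a share of it to photocatalysis. For this experiment, we can write: "After four hours under LED illumination at 37 °C, coated filters yielded 80% fewer viable S. aureus than uncoated filters (3.0 × 10³ versus 1.5 × 10⁴ CFU per piece; three runs)."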